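A yeast geneticist would assume that a gene repressed by glucose does nothing. But if it encodes a potent enzyme, growth can suffer anyway, probably because the switch leaks. Induce a disabled version strongly and growth can suffer again, probably from a trace of catalysis.

Someone measuring a phosphatase reporter in mice makes a similar bet, that heat and a chemical inhibitor have eliminated the native enzymes. Kidney can read high with no reporter at all, and we don't know which enzyme does it. In each field, the condition labelled zero isn't zero.

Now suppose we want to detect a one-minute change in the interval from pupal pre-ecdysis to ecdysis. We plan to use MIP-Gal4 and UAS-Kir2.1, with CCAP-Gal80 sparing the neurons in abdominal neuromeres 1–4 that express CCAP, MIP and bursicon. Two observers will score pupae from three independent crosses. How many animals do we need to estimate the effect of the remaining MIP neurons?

Any number we calculate assumes that our off switch is fully off. If it leaks, every replicate inherits the same error. Gal80 is our glucose, stray Kir2.1 is our potent enzyme, and, as in kidney, we would attribute the outcome to the wrong source. Silencing these neurons stretches about nine minutes to over an hour, or prevents the switch, so even slight silencing might eat into an acceleration. That bias is unmeasured, but more pupae wouldn't remove it.

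Settle the genotype first. Judged by larval staining, CCAP-Gal80 leaves MIP-Gal4 partly active in these very cells, while Burs-Gal80 and Pburs-Gal80, from co-expressed genes, suppress it. Bring in a bursicon line, and verify protection with GFP and peptide staining at pupal ecdysis. Pilot each Gal80 beside no-Gal80 and parental controls, remembering that the bursicon lines should miss neuromeres 8–9. Then calculate your sample size from the variability of the verified genotype.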